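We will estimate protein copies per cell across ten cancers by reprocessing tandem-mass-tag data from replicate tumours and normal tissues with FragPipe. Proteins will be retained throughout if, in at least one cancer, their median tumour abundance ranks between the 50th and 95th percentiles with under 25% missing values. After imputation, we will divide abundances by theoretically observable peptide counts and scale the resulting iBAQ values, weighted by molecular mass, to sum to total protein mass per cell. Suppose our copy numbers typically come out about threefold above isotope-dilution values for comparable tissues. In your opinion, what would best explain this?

Your last step shares the whole cell's protein mass among whichever proteins survive the filter. If they really account for a fraction f of that mass, every copy number is inflated by 1/f. A threefold excess would therefore require you to have discarded about two thirds of the mass.

Losing the bottom half of the ranking cannot do that, since those proteins probably contribute only a few percent. The upper cut is much more consequential. Abundances span many orders of magnitude, and the top 5% can carry roughly half to three quarters of tissue protein mass. Your rule rescues proteins that fall inside the window in at least one cancer, but actin, histones, tubulins, major glycolytic enzymes, albumin and haemoglobin are likely to exceed it in all ten. Their mass gets reassigned to everything else, which could plausibly give a two- to threefold inflation.

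I would also consider your assumed protein mass per cell, because any error there passes directly into every estimate. To explain everything, though, it would have to be three times too high, which nothing you describe suggests. Likewise, iBAQ response differences and reporter compression can put individual proteins severalfold out, but with a fixed total they mainly redistribute signal and are less likely to produce a common upward shift.

My best explanation is that you scale to whole-cell mass after removing the consistently most abundant proteins. Calculate each sample's retained share of the unfiltered sum of iBAQ times molecular mass. A share near one third would account for the discrepancy, while a share near one half would leave a factor of 1.5 to seek in cell mass or calibration. Then scale using all quantified proteins and filter afterwards. Copy numbers should fall by that share, with their order within each sample unchanged.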